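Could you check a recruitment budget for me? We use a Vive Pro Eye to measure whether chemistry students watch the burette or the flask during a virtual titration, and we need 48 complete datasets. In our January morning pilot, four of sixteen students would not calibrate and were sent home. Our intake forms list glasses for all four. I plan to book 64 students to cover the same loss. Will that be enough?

The arithmetic is right, but I would not budget on that loss yet, because much of it may be avoidable. Glasses can fold the rubber flaps at the bottom of the headset onto its lenses and block the tracker's infrared illuminators, sometimes with no visible sign to the student. January mornings also invite fog. Rebook those four and work through this plan.

1. Run the headset ahead of time until its lenses and the student's glasses stay unfogged during wear. There is no known fixed duration.
2. Hold the flaps folded down and clear of the lenses as the headset slides over the frames. Make sure they have stayed there, and do so whenever it goes back on. This is the step to drill with your assistants.
3. Run calibration with the glasses in place. After a failure, remove the headset, look at the flaps, look for mist, and try a fresh fit.
4. If that doesn't work, use the student's own contacts where available. These track about as well as eyes needing no correction.
5. Present head-fixed targets spanning the directions and distances of the glassware. Skip 0.5 seconds per target and analyze the following 1 second. Take the mean angle between gaze and eye-to-target vectors for accuracy, and its standard deviation for precision.
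6. Review the eyes individually, and tally identical successive samples, since software may repeat old values during dropouts. Refit anyone whose error blurs burette and flask.

Even well-fitted glasses give less accurate, noisier gaze, so include these students when sizing your two regions.

Then estimate the fraction f still unusable under the new routine, and book 48/(1 − f), rounded up, with some reserve because your pilot is small. I can't promise that f will be zero. The remedies have not been tested under controlled conditions, and some eyewear causes reflections or distortion that refitting won't cure.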